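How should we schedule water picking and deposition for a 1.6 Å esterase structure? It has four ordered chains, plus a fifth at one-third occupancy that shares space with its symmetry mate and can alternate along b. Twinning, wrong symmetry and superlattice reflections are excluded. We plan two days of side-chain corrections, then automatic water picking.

**Best answer:** Both jobs assume that each peak has an identifiable owner. Where a map averages overlapping arrangements, their features mingle at every contour level. Here a mate's side chain can pass for water, so your solvent list would inherit the building errors.

Book time for rebuilding in an artificial cell with b tripled. Place the fifth chain once, clear of its mates, and the others three times, all fully occupied. Reindex as (h, 3k, l). Keep existing free-R flags and add flags for every unmeasured reflection, so that REFMAC5 supplies calculated terms and pulls the densities apart. Keep the translated chains identical each round. Add waters at this stage, assigning peaks by chemistry and contacts, because the difference map still repeats with the original cell. Reserve the last session for collapsing, setting the fifth chain and its solvent to 0.33, and refining against the original data before deposition.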